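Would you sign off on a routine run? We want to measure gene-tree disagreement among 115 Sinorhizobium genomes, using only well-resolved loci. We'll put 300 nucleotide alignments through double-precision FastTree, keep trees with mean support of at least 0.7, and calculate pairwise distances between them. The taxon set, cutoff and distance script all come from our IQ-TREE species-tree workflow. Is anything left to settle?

Your definition of "well-resolved" is a number that has been separated from the method it was chosen for. Confidence scores from different methods needn't be equally demanding, even when their names and ranges look alike. With a more lenient one, the same definition takes in cases it was meant to keep out.

FastTree is the lenient one on closely related bacterial genomes, probably because its fixed model describes the data less well. Expect 0.7 to pass the great majority of its trees, against perhaps half of IQ-TREE's. Poorly resolved trees differ partly through estimation error, so you risk reading that noise as biological disagreement.

Settle this before running: assuming your cutoff was set for IQ-TREE's SH-aLRT, FastTree's SH-like supports are too high to use with it. I'd generate the trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` and apply 0.7 to the mean internal support, including zeros, after dividing by 100. If you can't afford that, try finding a higher FastTree cutoff that reproduces IQ-TREE's choices on about 50 representative loci. That approach is untested, so confirm it on others, and stay with IQ-TREE if the rankings differ badly.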